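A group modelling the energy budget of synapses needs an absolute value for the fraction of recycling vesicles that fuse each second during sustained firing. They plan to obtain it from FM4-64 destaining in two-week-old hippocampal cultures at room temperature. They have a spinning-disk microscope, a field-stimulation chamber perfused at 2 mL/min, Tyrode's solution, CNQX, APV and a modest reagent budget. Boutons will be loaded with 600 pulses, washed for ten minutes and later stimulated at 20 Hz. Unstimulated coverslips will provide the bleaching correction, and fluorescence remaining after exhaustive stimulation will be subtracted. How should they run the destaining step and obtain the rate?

Dye loss counts fusion only if a vesicle gives up its dye whenever it fuses. That approximation is best when membrane stays exposed for a long time and released dye is promptly carried away. Does it hold here? FM4-64 leaves membranes over seconds, so a quickly retrieved vesicle can take some back inside. Dye that does escape can enter neighbouring membrane and be recaptured, and perfusion at 2 mL/min does little to stir a synaptic cleft. Both effects would make destaining slower than fusion, although results differ between labs on whether they do so appreciably.

Would the planned corrections reveal this? Unstimulated coverslips handle bleaching, and exhaustive stimulation identifies unreleasable background. But a vesicle needing several fusions to empty still empties eventually, giving a convincing curve with the wrong rate. That might be tolerable in a comparison, whereas an energy budget inherits the error directly.

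Other worries are smaller. CNQX and APV suppress recurrent excitation, and 600 pulses should label most of the recycling pool. Room temperature probably favours dye escape by slowing retrieval, although the result will apply only at that temperature.

What about reuse? Emptied vesicles fuse invisibly. Dividing the loss rate by the remaining fluorescence allows for this if labelled and emptied vesicles mix freely, but preferential reuse would again produce an underestimate, increasingly so late in the train.

They should therefore destain at 20 Hz in Tyrode's with both blockers and about 1 mM ADVASEP-7, an affordable scavenger that limits dye recapture. After correcting for bleaching and subtracting the residual, they should fit the slope of log fluorescence just after the initial fast drop, reporting the interval used.

Since a scavenger cannot guarantee escape during brief openings, they should also run sister coverslips with the faster-departing FM2-10. If the rates agree, retention is probably minor and they can use the FM4-64 value. If FM2-10 is faster, they should use its rate instead. Either way, possible reuse means the number should enter the model as a lower bound on sustained fusion per second.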